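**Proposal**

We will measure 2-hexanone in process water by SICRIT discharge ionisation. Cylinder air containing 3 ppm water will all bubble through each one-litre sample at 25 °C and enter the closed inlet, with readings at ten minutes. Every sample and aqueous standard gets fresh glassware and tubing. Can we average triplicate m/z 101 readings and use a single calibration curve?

**Review**

Carryover would be the customary objection, but fresh glassware and tubing dispose of it. I paused instead over energetic ionisation, which can convert an analyte into other forms and leave the monitored one undercounted.

That happens here when the source is starved of water. An m/z 29 ion, probably N₂H⁺, then protonates small ketones violently, giving collision-like fragment spectra rather than NO⁺ adducts, even without collision energy.

However, this air passes through a litre of water before reaching the discharge. It arrives humid, equally so for samples and standards, and ten minutes allows equilibration. Expect mainly the protonated ketone and its hydrate. Average the triplicates and use the single curve as proposed.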